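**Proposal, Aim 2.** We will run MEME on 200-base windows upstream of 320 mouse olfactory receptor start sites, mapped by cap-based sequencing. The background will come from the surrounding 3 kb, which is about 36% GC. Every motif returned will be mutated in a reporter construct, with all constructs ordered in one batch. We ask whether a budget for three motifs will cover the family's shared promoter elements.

**Review.** Misplaced start sites are the usual concern with such short windows, but experimental mapping takes care of that. My concern is that the order list depends on a single definition of chance, drawn from unusually skewed DNA. When a baseline leans the same way as a true signal, the signal seems unremarkable, and a search over enormous numbers of patterns discards it.

Here the baseline is AT-rich, and so are homeodomain sites, which are only about 1.5-fold enriched. Expect the GC-rich motif to be reported and these sites to be missed. The budget would appear ample because the list was too short.

Settle the number of constructs after a broader search. A genome-wide promoter background recovers the homeodomain motif, so run MEME under that as well as the local one, with other settings identical, and pool the candidates. Then control for composition by requiring enrichment over 10,000 dinucleotide-preserving shuffles, an excess over the adjacent upstream window, and greater conservation than other promoter bases, correcting for the number of motifs. Budget first for those that pass all three, and plot the positions of the rest before dropping them.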